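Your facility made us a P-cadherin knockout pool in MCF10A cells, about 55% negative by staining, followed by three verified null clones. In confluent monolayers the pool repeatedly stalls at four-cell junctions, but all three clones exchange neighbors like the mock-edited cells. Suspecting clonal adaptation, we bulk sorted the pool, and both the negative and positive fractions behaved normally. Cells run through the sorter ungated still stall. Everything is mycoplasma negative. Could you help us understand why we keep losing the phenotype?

The phenotype most likely needs P-cadherin-positive and negative cells touching each other. Cloning and sorting both remove those contacts, whereas the ungated sample keeps them. Unequal adhesion or tension between competing junctions could stall an exchange, while a uniformly null sheet stays balanced and manages on E-cadherin. Your normal bulk negative fraction also argues against clonal adaptation.

The quickest test is to put the mixture back together:

- Remix the sorted fractions at 0, 10, 25, 50, 75 and 100% negative, alongside the original pool. Stalling should peak at intermediate ratios.
- Mix each null clone 1:1 with mock-edited cells. Stalling with all three makes off-target editing very unlikely.
- Label one partner with a tracking dye, swap labels in a repeat, and include labeled plus unlabeled mock cells.
- Score four-cell junction lifetimes by the genotypes of the pair losing contact, the pair gaining it and the surrounding cells. Four matching cells may still stall if their neighbors differ.

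Mix single-cell suspensions and plate near confluence at matched density, since growth from sparse seeding produces patches with few mixed contacts. You can also fix the pool straight after a movie and stain for P-cadherin to see whether stalls sit at or beside genotype borders.

If stalls occur well away from borders too, try conditioned medium from the pool on pure cultures to test for a secreted signal. If remixing does nothing, coculture for a few passages and retest. Keep the clones, and freeze early-passage pool before its ratio drifts.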